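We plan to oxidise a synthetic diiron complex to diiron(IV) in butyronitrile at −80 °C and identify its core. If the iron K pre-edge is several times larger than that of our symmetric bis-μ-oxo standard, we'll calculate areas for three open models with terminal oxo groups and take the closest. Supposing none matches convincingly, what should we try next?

Before refining those models, notice that one number chose your whole shortlist. Whenever different species give the same reading, the anticipated one tends to get the credit. Plant engineers meet this when a native leaf compound emerges from a chromatography column alongside their product, taxadiene, and passes for extra yield.

Your number reports how unevenly bonds surround iron, and short bridging bonds can supply that unevenness too. You may be discarding the right structure by admitting only open ones.

Distorting a closed bis-μ-oxo core can raise its calculated area about fourfold with no terminal oxo. That rests on one enzyme model, so for your complex it is a possibility to test. Add symmetric and distorted closed candidates, and calculate distances and isomer shifts with your own ligand. Then measure the Fe–Fe distance by EXAFS, taking 2.8–3.0 Å for closed and at least 3.2 Å for open as provisional guides. Record a Mössbauer spectrum too, where one narrow doublet would count against the distorted closed core. Return to an all-open shortlist only if the irons prove too far apart for your closed models, remembering that open cores can also have unlike irons.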